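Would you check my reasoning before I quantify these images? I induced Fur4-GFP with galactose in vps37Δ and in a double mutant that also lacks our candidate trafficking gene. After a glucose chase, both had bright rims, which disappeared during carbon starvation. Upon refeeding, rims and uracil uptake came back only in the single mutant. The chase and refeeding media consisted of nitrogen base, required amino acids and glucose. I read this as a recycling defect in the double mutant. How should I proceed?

Go ahead with that interpretation. A failure of Fur4 to reappear is misleading when cycloheximide is present, because the drug itself blocks detectable recycling. Your media contained no translation inhibitor, synthesis was limited by glucose repression, and the single mutant shows that return was possible under your conditions.

Score surface fluorescence in independent cultures, and plot each strain's uptake as a percentage of its own pre-starvation value against time after refeeding. Then restore the candidate gene to confirm that its loss accounts for the defect.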